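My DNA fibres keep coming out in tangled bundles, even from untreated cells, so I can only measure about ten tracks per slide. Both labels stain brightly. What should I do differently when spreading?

Use fewer cells, since too much DNA is the likeliest cause. Try 2 µl drops containing about 250, 500 and 1,000 cells, thoroughly resuspended in cold PBS.

If even the sparsest slide has bundles, suspect incomplete lysis. Add 7 µl of fresh buffer (200 mM Tris pH 7.4, 50 mM EDTA, 0.5% SDS), stir gently with the tip, and compare 2, 5 and 8 minutes before tilting.

Start the tilt at about 15 degrees, so the drop takes several minutes to descend. If it races, lower the angle or let it evaporate longer. If it stalls, shorten the wait or try another batch of slides. Air dry, then fix in 3:1 methanol and acetic acid.

Mixing labelled cells 1:3 with unlabelled ones, at the same total number, also reduces overlapping tracks.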